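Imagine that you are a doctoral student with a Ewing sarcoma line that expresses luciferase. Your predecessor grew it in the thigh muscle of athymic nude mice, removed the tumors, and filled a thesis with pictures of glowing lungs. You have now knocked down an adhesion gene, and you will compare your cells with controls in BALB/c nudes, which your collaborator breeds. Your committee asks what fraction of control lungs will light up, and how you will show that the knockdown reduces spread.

Tell them that possibly none will light up. Roughly half the controls, or slightly more, may still have metastases, because a different host can change the size of deposits without evidently changing their incidence. The camera misses tiny lesions however many mice you buy. So section every lung at regular intervals, stain with H&E, and base both your endpoint and your power on that. For 60% versus 20%, you need about 23 evaluable mice per group. Labs don't all agree here, so test both readouts on ten or so controls first.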